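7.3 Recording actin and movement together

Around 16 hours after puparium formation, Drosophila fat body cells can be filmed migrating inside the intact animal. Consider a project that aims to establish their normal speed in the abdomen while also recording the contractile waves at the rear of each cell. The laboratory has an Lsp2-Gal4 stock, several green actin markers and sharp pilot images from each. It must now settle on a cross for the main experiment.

Such recordings come from a fluorescent protein binding the very filaments that propel the cell, so labelling can change speed. Cross the driver to LifeAct-GFP, which has no significant effect on speed here. Utrophin-GFP slows cells and visibly thickens actin bundles. GMA-GFP disturbs speed without those defects, despite its history in this tissue. Neither appearance nor precedent therefore validates a marker.

This preference rests on particular transgenes. Verify yours by tracking nuclear mCherry in pupae with and without the marker, taking the ratio of mean speeds, minus one, as the bias.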